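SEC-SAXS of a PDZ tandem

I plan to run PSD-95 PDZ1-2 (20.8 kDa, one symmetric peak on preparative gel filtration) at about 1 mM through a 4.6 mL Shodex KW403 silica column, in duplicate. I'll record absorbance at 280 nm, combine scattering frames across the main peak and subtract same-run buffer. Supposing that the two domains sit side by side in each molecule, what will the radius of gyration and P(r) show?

The expected size follows from treating the tandem as two similar globules. Each PDZ domain has a radius of gyration (Rg) of roughly 13 Å, and side-by-side packing with a short linker puts their centres roughly 30 to 38 Å apart. The overall Rg squared is the domain Rg squared plus the square of half that separation, giving about 20 to 23 Å, with a little more from the termini and hydration.

The main risk is that the pooled peak contains differently sized species. A 1 mM load is about 21 mg/mL, enough to encourage weak self-association, and interaction with silica could broaden or distort the peak. Scattering weights larger particles more heavily: if a dimer had an Rg of 30 Å against 22 Å for the monomer, 10% dimer by mass would raise the apparent value to nearly 24 Å. Erasing the two-domain signature would take considerably more. The symmetric preparative peak argues against stable oligomers, and the column will dilute the sample severalfold and separate aggregates. Weak association could remain, but a modest upward shift is likelier than a different overall shape.

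An irregular absorbance trace would not itself establish a mixture, since adsorption or detector saturation can alter it without changing particle size. Plotting Rg and estimated mass frame by frame settles whether pooling is justified. Both should be level across the frames used, with a mass near 21 kDa. A rise at the leading edge or peak maximum would favour using the more dilute trailing frames.

The likeliest result is an Rg of roughly 21 to 24 Å, well above the 16 to 17 Å expected for a single globule of this mass. P(r) should be asymmetric, with a main maximum near 20 Å from distances within domains, a shoulder around 35 to 40 Å from distances between them, and a tail reaching zero at roughly 70 to 80 Å. That would support an elongated, two-lobed monomer without establishing a rigid interdomain orientation.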